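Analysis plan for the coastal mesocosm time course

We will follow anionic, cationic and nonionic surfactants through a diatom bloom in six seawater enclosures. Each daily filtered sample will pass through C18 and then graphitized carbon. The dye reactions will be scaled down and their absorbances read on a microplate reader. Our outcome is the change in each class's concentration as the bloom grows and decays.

A quick reading of pooled eluates could mistake rising anionics for falling cationics, because anionics mask them, or rising cationics for extra nonionics, because they inflate that assay. The cartridges partly separate these classes, so we will keep their extracts apart and run all three assays on each, with cartridge blanks. Only afterwards will we calculate each class as (C₁V₁ + C₂V₂)/V_sample, using the extract concentrations and redissolved volumes. Cationic spikes in replicate extracts will test for residual masking, and we will flag nonionic values where cationics are comparably abundant.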